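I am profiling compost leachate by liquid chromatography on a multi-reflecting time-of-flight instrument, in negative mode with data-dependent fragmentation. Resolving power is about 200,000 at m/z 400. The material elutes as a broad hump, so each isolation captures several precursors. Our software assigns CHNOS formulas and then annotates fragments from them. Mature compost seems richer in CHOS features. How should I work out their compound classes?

Audit those formulas first. Coeluting ions within about 2 mDa (m/R) merge on your instrument, so a clean CHOS feature may include compositions with phosphorus, chlorine or fluorine. Your software throws away the fragments that would show this.

Export unfiltered peak lists and recalibrate them using CO₂ and H₂O losses. Within each spectrum, take every singly charged precursor's measured mass minus each product's. Look these gaps up in a broad negative-mode loss library covering all three missing elements. Try ±0.2 mDa, then let your standards set the tolerance.

Now tabulate, feature by feature, which matches contradict the assigned formula. Repeated P, Cl or F losses that outnumber decoy hits and survive tolerance changes mark a possible mixture or misassignment. Rerun those assignments with the extra elements, and check chlorine candidates for a coeluting partner at +1.9970 Da.

Summarize the consistent features by the class proportions of their matches, comparing composts at similar feature intensity. The approach has little validation and comes from another setup, so confirm important flags at higher resolution.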